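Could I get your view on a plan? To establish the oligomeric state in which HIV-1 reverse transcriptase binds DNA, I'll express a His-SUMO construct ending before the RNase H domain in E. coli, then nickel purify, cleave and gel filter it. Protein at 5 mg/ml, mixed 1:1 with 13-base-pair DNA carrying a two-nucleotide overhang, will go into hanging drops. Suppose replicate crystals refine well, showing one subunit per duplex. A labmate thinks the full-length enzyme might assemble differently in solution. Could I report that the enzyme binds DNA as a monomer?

I'm picturing this chain as it leaves the ribosome in E. coli. In the virus, mature reverse transcriptase is a heterodimer of p66, which carries the working polymerase and RNase H sites, and p51, which lacks RNase H and packs the same polymerase subdomains into a structural support. Your chain ends before RNase H, so it is essentially p51, and it never meets a p66 partner.

Once it has passed over the nickel column and lost its SUMO tag, it can pair only with copies of itself. That association is much weaker than the heterodimer's, so I expect it to run mostly as a monomer as gel filtration dilutes it. At 5 mg/ml it is at roughly 100 µM, where some self-association is possible, but no concentration can supply the missing subunit. For this not to matter, the partner would have to be dispensable for normal DNA binding. Yet the established DNA-bound enzyme contains both subunits, with p51 supporting the cleft in p66.

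Next the chain meets a 13-base-pair duplex. The intact enzyme spans roughly 18 base pairs between its two active sites, so this DNA cannot make the full set of native contacts. Over days in the drop, the lattice then selects whichever complex packs well. I count that as a lesser concern, since the crystal may faithfully show how this fragment binds. The assembly you wanted to measure was already excluded by the construct, and replicate crystals with good refinement cannot restore it.

So no, I wouldn't report that the enzyme binds as a monomer. Your labmate is right, and I expect the full-length enzyme to bind as one p66/p51 heterodimer per duplex. You could report that the RNase H-deleted fragment crystallises as a 1:1 complex, after checking symmetry mates for a dimer. To address the enzyme itself, I'd prepare p66/p51 with a primer-template of about 25 base pairs and measure the complex by SEC-MALS or analytical ultracentrifugation, expecting about 117 kDa plus the DNA.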